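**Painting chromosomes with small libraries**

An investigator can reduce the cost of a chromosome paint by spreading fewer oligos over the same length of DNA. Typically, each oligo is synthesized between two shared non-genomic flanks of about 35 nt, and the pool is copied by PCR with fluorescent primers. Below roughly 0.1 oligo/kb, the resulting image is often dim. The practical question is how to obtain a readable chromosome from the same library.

The flanks can serve as landing sites for fluorescent secondary oligos. Although a diagram of the library shows two flanks, its PCR product has four, because each strand hybridizes and their flanks are complementary rather than identical. Full coverage therefore requires both flank sequences and both reverse complements. These can pair in solution, yet four still paint more brightly than two. A strand holds at most 1 + 2n dyes, where n is its number of occupied flanks, so full coverage lifts the ceiling from three to five.

Make the secondaries as 33-mers, omitting the 2 nt beside the genomic segment, with the primer fluorophore at each end. Premix them at 10 µM. Combine about 1 µL with 1 µL of purified PCR product in standard hybridization mix, totalling 18–20 µL. Denature everything together, incubate on the denatured slide overnight at 37°C, and wash. Preparing single strands is unnecessary.

The method has not been widely validated. With new material, confirm at constant exposure that zero, two and four secondaries give progressively stronger painting on the sparsest arm.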